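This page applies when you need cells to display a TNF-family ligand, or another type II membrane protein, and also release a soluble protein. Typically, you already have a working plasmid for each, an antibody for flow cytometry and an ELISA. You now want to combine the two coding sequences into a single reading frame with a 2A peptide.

1. **Encode the membrane protein first by default.** Behind a secreted partner, it can all but vanish from the surface.
2. **Tolerate the 2A remnant on its C-terminus.** The tail may cost some potency, but reversing the genes to avoid it risks losing display altogether.
3. **Stain intact cells as well as running the ELISA.** Secretion can look normal when display has failed.
4. **For a new pair, compare both orders against separate plasmids at equal total DNA.** Support for this default is limited to 4-1BBL with IL-12.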